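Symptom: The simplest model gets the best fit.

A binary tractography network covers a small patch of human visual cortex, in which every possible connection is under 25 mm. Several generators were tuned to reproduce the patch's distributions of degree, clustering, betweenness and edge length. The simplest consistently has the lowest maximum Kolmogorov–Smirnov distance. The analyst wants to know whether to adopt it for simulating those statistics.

Diagnosis: Nothing here indicates a fault. This score can flatter models of whole hemispheres, because it penalizes misplaced short edges more than the misplaced long edges that shift hubs. In this patch, all possible connections are short, so there are no long-range errors to conceal. The statistics being simulated are also the ones being scored.

Action: Keep the ranking and adopt the simplest generator. Report its mean score over repeated runs at the observed density, together with the four component distances, as a description of its fit to this patch.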